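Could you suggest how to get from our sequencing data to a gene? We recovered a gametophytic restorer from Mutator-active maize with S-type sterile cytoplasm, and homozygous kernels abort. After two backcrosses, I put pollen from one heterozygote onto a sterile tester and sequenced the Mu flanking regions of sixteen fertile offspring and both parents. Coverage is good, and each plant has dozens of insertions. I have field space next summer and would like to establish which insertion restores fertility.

Start with paternal insertions that are absent from the tester and present in at least fourteen of the sixteen offspring. This choice matters most. Although only restored pollen functions, loss of function at many loci can restore it, and your cross selects any such new mutation. Some fertile offspring may therefore lack your insertion regardless of coverage.

The chance of losing the gene by requiring all n plants is 1 − (1 − e)^n, where e is the independent exception rate. At an illustrative 4%, you would lose it about half the time. I chose the smallest allowance whose cumulative binomial probability exceeds 95%. Allowing two absences retains the gene about 98% of the time, while passing about 0.2% of unlinked insertions heterozygous only in the father. Evidence on e is thin, so recalculate as your genotypes accumulate.

Rank the survivors by concordance, and hold on to near misses even if something scores sixteen. If you add other generations, treat a whole branch of noncarriers as one possible mutation.

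Next summer, genotype larger families and verify fertile noncarriers by PCR. Cross each with a CMS-S heterozygote for your original restorer. About half defective kernels indicates allelism, which counts against the candidate. Normal kernels indicate a different restorer and leave the candidate standing.

Several candidates may be linked, even across tens of megabases. To separate them, pollinate a carrier with a normal-cytoplasm nonrestorer, identify recombinants, and stain their pollen. The causal insertion should track with roughly 50% starch-filled grains.

Finally, obtain independent alleles of the best gene. They should restore fertility in S cytoplasm and fail to complement your kernel defect. Do not abandon the gene because an insertion in its 5′ untranslated region has no effect, as that allele may remain functional.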